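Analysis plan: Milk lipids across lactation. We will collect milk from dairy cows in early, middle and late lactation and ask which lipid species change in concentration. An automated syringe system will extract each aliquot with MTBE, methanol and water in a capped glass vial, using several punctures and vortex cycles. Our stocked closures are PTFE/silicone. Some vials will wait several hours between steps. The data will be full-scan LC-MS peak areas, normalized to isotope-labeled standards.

Closure. We intend to replace the stocked septa with unbacked PTFE discs. Although silicone-backed septa present an inert surface, they are the main source of intense polysiloxane peaks in this kind of extraction. We expect discs to reduce the peaks more than 100-fold. We will not use PTFE/red rubber, which offers only about a tenfold improvement.

Needle. Discs will be pierced with a conical side-port needle, point style 5. Blunt needles occasionally cut out fragments that block the syringe or fall into the sample, and narrower bottom-port cones still sometimes clog. The side-port design works consistently, on qualitative evidence.

Solvent loss. Because a punctured disc stays open, labeled standards will go in before extraction and queued vials will be kept at 4°C. We will weigh a pierced vial of solvent at the start and end of the longest scheduled wait. Normalized areas cannot serve as this check, since lipids and standards become concentrated together. If the loss matters, we will first try a schedule with shorter waits and repeat the weighing.

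Blanks. The contamination and remedy are established for one robot with these solvents in 2 mL glass vials, so we will confirm them on our system before using any milk. Blanks under each closure will receive every addition, puncture and vortex cycle. We will locate the polysiloxane series by its 74.019 Da spacing and compare its raw peak areas between closures. We will not interpret a lower background as proof of better lipid measurements, because the effect on lipid signals and identifications is not established.

Decision. If the series is weak under both closures, we will retain our stock. If it is strong under both, we will examine the solvents, other vials and LC system before proceeding. If it falls sharply under discs, all milk samples will be extracted with discs and the side-port needle.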